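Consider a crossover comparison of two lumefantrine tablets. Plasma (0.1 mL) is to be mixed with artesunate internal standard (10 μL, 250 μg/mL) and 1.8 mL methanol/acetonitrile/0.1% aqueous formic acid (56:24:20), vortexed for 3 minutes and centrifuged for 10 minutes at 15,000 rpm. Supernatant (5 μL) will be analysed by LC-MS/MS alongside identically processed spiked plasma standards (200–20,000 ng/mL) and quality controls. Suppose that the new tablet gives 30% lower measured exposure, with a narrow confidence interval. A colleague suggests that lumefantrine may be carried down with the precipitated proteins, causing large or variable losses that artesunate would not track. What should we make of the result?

I start from what protein precipitation assumes: that the drug lets go of denatured protein and stays dissolved. That is easy for moderately polar drugs, whereas lumefantrine is very lipophilic and almost entirely bound, largely to lipoproteins. Artesunate would not track its loss, so the suggestion is reasonable.

Here, though, the plasma meets eighteen volumes of solvent, giving about 75% organic content, which should disrupt lipoproteins and binding. The acid protonates lumefantrine's amine and helps it dissolve, and even the top standard is only about 1 μg/mL in the extract. I would expect good recovery. Spiked drug also binds plasma components reversibly, much as absorbed drug does, so any steady fractional loss should be shared by the standards and cancel.

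To create this result, recovery would have to be 30% lower specifically after the new tablet. I see no plausible route, since the same people supply both sets of plasma and the circulating molecule is identical. Erratic losses would mainly widen the confidence interval, which is narrow.

I would therefore accept that the new tablet gives about 30% lower exposure under the conditions tested. A ratio near 0.70 falls below the usual 0.80–1.25 bioequivalence range, and I would investigate dissolution and absorption.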